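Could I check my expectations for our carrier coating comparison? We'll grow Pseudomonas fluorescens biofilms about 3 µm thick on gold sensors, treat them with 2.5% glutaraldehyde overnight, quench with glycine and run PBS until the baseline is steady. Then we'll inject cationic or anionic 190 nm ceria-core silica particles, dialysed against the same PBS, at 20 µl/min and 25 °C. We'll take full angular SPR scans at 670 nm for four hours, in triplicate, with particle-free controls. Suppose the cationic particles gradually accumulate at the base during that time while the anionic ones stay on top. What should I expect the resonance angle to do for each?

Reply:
Start with how much of the film the plasmon can sense. At 670 nm on gold in aqueous surroundings, its field decays over roughly 200 nm, so a 3 µm biofilm puts its upper surface far out of reach. A 190 nm particle at the base sits largely inside that field. Silica and especially ceria have higher refractive indices than the water or hydrated matrix they replace, so their arrival should raise the resonance angle.

The cationic coating could do more than change where particles end up. In a living film it might damage membranes, provoke dispersal or lift cells from the gold, lowering the basal index in a way particle-free controls would miss. Overnight glutaraldehyde, though, abolishes active responses and crosslinks the cells and matrix proteins, while glycine caps leftover aldehydes. Polysaccharides are less well fixed and could contract somewhat, but that is unlikely to outweigh dense oxide accumulating at the surface.

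A solvent mismatch between suspension and running buffer could also move the angle, but dialysis against the same PBS, constant temperature and a settled baseline leave little room for it. Bare patches could let anionic particles approach the gold, although your premise that they stay on top excludes this as a substantial contribution.

The full scans add one subtlety. A film this thick can act as a weak waveguide, producing features near the critical angle whose fields extend through its depth. Particles on top may shift or damp those features, so the anionic curves need not remain identical throughout. The main plasmon minimum lies at a higher angle and still reports on the base. Scattering by particles there may broaden it without reversing its movement.

Expect a gradual increase in resonance angle for the cationic particles, levelling off only if basal accumulation does, and little or no shift relative to controls for the anionic ones. I am quite sure of that pattern, though the size of the rise depends on how many particles arrive.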